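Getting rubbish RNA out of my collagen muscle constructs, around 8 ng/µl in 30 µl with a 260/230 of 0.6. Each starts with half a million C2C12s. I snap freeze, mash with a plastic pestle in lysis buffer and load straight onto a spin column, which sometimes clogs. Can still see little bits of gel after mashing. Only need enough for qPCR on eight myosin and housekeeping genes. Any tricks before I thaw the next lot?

Incomplete homogenisation is almost certainly the main problem. Those bits of gel trap cells and clog the column, and your 240 ng is well below the few micrograms I'd expect. The low 260/230 is probably guanidine carryover, which looks worse in dilute samples.

- Keep the next lot frozen until they hit the lysis reagent. Crush each under liquid nitrogen and add 1 ml TRIzol, or bead beat directly in TRIzol, until no pieces remain.
- Spin at 12,000 g for 10 minutes at 4 °C to remove debris. Add 200 µl chloroform to the supernatant, shake and spin for 15 minutes.
- Mix the aqueous phase with an equal volume of 70% ethanol and load your column. Include DNase, an extra ethanol-based wash and a dry spin, then pass the same 30 µl through twice to elute.

If you'd rather avoid phenol, a fibrous tissue kit with proteinase K also works well. Try one construct first, alongside a pellet of half a million cells. If both yield poorly, suspect the kit. If only the fully dispersed construct does, suspect cell loss in culture and pool two or three.

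Your existing RNA may still do, since 100 ng in a reverse transcription easily covers eight genes. Check that a fivefold cDNA dilution shifts a housekeeping gene by about 2.3 cycles.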